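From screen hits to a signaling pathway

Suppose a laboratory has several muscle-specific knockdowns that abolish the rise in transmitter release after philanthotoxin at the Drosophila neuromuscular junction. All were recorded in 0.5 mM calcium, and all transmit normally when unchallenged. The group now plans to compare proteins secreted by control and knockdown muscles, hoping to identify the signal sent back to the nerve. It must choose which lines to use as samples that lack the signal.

A recording reveals homeostatic potentiation only when it has been induced and can also be expressed in the recording saline. Some knockdowns show none in low calcium yet compensate at physiological levels. Muscle specificity and normal baseline transmission do not exclude this, so choosing lines straight from the screen risks comparing muscles that all send the signal.

Before collecting protein, retest every line and its control at 1.5 mM calcium, with and without toxin. Keep magnesium fixed and use two-electrode voltage clamp to avoid nonlinear summation. Quantal content, the mean evoked amplitude over the mean miniature amplitude, should double if miniatures halve.

Next, expose preparations to toxin at 0.3 mM and record immediately after raising calcium to 1.5 mM, minimizing the time for fresh induction. Lines that compensate fully probably have intact induction and are poor choices for this project.

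Lines that fail throughout while controls compensate remain candidates, although their defective stage is still unknown. Recovery is documented for only one pathway and is unexplained, so each line needs its own test.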